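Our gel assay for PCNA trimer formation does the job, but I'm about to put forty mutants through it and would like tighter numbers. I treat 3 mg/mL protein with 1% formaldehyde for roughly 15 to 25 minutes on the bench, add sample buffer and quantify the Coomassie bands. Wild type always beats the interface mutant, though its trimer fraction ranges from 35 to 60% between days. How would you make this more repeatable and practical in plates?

Variable timing and the missing quench are the likeliest causes. Use a PCR plate at 25 °C, start with a multichannel pipette, and stop at exactly 20 minutes with Tris, pH 8, to 0.5 M, in the same order. Use fresh methanol-free formaldehyde and equal protein concentrations in one HEPES buffer.

Heat reverses the links, so replace any boiling with ten minutes in sample buffer at 37 °C. Load about 2 µg to keep Coomassie linear, and measure trimer as a fraction of the whole lane.

Put wild type and the interface mutant on every gel, normalise to wild type and repeat on three days. Try those controls at 0.3 to 1 mg/mL first, since 3 mg/mL can mask mild defects and link separate trimers. Formaldehyde at 1% can aggregate purified protein within minutes, so also try 0.1% or, preferably, 0.5 to 1 mM BS3. Choose the mildest condition that separates your controls with little material above the trimer or in the wells.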